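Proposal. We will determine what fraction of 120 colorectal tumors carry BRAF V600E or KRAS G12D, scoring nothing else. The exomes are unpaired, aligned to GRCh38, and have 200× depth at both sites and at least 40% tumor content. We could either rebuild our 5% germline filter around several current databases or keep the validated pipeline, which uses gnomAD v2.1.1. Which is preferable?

Review. Dilution by normal cells is the obvious concern, but this depth and purity are ample for clonal mutations. More interesting is the reliance on an older list to recognize inherited variation. Anything such a list omits is retained as though rare. With this release on GRCh38, even very common polymorphisms can survive and pose as recurrent cancer mutations.

That may well happen in your files. To mislead you, however, a leftover polymorphism must enter the count, and you are counting just two established somatic substitutions. Neither is a common inherited allele, so both pass either filter, and additional survivors elsewhere change neither numerator nor denominator. Keep the validated pipeline and report the two frequencies.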